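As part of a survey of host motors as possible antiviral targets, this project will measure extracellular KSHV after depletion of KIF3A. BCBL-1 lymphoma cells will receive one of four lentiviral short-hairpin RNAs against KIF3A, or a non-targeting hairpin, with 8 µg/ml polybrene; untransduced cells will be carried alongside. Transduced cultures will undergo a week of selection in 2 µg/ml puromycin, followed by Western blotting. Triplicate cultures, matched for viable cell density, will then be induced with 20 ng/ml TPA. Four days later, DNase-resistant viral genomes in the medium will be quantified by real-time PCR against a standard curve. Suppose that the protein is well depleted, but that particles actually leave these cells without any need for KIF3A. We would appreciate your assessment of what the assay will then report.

Integrated hairpins provide sustained depletion, and puromycin removes untransduced cells, so KIF3A should remain low throughout induction. TPA reactivates the resident KSHV, and DNase removes unprotected DNA before PCR. The assay therefore measures the combined result of reactivation, genome replication, packaging and release.

Because replication contributes, one might ask whether the vector or hairpins could lower output and mimic a transport defect. Effects of transduction, polybrene and selection are shared by the non-targeting control, and the untransduced cells will reveal their size. A sequence-specific effect could depress one culture, but four different hairpins are unlikely to share it. Matching viable cell density also removes differences in growth during selection. The design deals adequately with this possibility.

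If particles leave without KIF3A, the depleted cultures should yield about the same number of DNase-resistant genomes per ml as the non-targeting control, within replicate variation and with no consistent relationship to the degree of knockdown. Alongside the Western blots, that would be a sound negative result, arguing against KIF3A as a target for blocking release from these cells.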